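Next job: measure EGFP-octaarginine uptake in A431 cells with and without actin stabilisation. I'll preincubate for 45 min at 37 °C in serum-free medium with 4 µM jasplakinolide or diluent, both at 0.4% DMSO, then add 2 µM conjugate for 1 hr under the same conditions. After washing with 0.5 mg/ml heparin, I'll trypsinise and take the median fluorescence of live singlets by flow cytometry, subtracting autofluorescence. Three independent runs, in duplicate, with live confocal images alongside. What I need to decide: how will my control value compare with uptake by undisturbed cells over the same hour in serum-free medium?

Let's list what our control cells experience that undisturbed cells don't: 0.4% DMSO for 105 minutes, and 45 extra minutes without serum. The heparin wash and trypsin come after uptake and mainly remove surface conjugate, so they would apply equally to either measurement.

Could the solvent shift our baseline? DMSO can loosen lipid packing and alter the cytoskeleton, but marked effects generally need several percent, and outright permeabilisation roughly ten percent or more. We are at about 56 mM, and because DMSO crosses membranes quickly, the osmotic imbalance is brief. To matter, it would have to change endocytosis by tens of percent or admit a protein of roughly 30 kDa through the membrane. Neither is likely at this dose and duration. Both arms also contain the same amount, so a small solvent effect wouldn't be mistaken for an effect of jasplakinolide.

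What about the preincubation? Removing serum lowers growth factor signalling, which can influence ruffling and macropinocytosis in A431 cells. But our reference cells also spend the uptake hour without serum, and another 45 minutes is mild compared with overnight starvation. We might see a small shift, probably within the variation between runs.

So we should expect the control value to be about the same as uptake by undisturbed cells over that serum-free hour. We can use its autofluorescence-subtracted median as the 100% baseline and express jasplakinolide uptake against it within each run, with the plan as it stands.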